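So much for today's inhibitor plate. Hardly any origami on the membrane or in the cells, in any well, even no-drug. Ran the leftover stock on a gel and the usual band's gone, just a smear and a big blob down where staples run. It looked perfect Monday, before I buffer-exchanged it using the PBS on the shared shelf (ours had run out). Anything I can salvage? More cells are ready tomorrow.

Your origami most likely fell apart because the shared PBS has no magnesium. The blob fits released staples, so check whether your usual bottle was supplemented. Nuclease contamination is the runner-up. Today's plate is lost, but tomorrow is still possible.

- Use any stock from before the exchange, if you have some.
- Otherwise, start a fresh fold tonight with your usual ramp.
- If scaffold is scarce, try refolding the damaged stock. Exchange it into folding buffer with your usual MgCl2 (typically 12.5 to 20 mM), add a tenfold excess of fresh staples and anneal. This only works if the scaffold is intact, so run it beside fresh scaffold first. A smear well below that band means it has been cut.
- Exchange into fresh, sterile buffer matching your old recipe, or PBS with about 5 mM MgCl2. Add the magnesium just before use, since it can precipitate with phosphate.

To confirm the cause, incubate good origami for an hour or two at 37 °C in shared PBS, shared PBS plus magnesium, and fresh PBS plus magnesium. Rescue in both supplemented tubes points to low magnesium, while survival only in fresh buffer suggests nuclease.

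Run a gel before dosing tomorrow. If the band isn't sharp, split the cells and wait a day.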